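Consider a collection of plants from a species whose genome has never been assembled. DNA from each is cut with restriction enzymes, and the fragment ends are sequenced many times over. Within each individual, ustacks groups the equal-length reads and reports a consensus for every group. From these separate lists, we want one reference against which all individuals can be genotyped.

Pool the consensuses, labelled by individual, and recluster them with `ustacks -m 1`. This follows from their origin: shared restriction sites yield near-identical sequences across individuals, just as they yield near-identical reads within one. Each consensus already summarises a locus, so one copy suffices. Conventional cstacks merging can silently lose most shared tags, particularly deep ones, though this varies, so compare both.

The labels then let you filter by presence. Finally, reads align to their closest match, so separately retained alleles conceal SNPs. Therefore, collapse tags at least 98% identical before alignment.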